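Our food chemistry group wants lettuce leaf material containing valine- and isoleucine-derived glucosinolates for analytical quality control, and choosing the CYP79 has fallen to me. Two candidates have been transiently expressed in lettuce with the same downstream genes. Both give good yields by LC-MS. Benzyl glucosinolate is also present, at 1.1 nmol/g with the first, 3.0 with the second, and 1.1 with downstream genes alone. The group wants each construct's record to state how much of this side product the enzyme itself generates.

It would be easy to enter zero and 1.9. Both figures, though, require lettuce to go on making its 1.1 while an introduced enzyme feeds the same pathway. In Nicotiana benthamiana, a strong CYP79 can make such background disappear. If lettuce behaves likewise, the first candidate could be responsible for all of its benzyl signal, and repeating the same comparison would never reveal it.

The evidence is slight even in that host, and I do not know whether it carries over, so I need to check directly.

1. I will rerun both candidates beside downstream-only leaves and leaves expressing CYP79D2, an active enzyme that does not draw on phenylalanine. Every strain dose and downstream gene stays constant, and every product gets measured in every treatment.

2. Each record will carry the original concentrations, both control values and the limits of detection.

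3. A drop in benzyl glucosinolate with CYP79D2 will rule out simple subtraction, while a stable level would make it defensible. I will not deduct the CYP79D2 reading itself, because my candidates might suppress the host less.

4. Meanwhile, I will enter intervals running from max(0, candidate mean − downstream-only mean) up to the candidate mean. These are 0–1.1 and 1.9–3.0 nmol/g. They leave out sampling error and hold only if the enzymes do not raise the lettuce's own contribution.

5. If its excess is significant, the second candidate gets marked as a likely phenylalanine user. The first stays undetermined. If its peak persists where a comparably productive CYP79D2 leaves none, I will suspect a weak side activity and assay its microsomes for oxime with only phenylalanine supplied.

6. Before calling either enzyme the more selective, I will test both aliphatic and aromatic core sets, with any chain elongation genes handled as an additional treatment.

The records will specify lettuce and the accompanying genes, since a different combination could give a different profile.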